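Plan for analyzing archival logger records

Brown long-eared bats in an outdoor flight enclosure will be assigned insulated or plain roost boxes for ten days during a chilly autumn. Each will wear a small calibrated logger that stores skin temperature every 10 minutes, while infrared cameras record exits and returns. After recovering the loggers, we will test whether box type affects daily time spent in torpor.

Each bat's torpor cutoff will be the 80th percentile of its complete valid download, less 3°C. We will avoid using the mode or the temperature at filmed exits as a baseline. Cold spells can last for days, and skin can remain cool at departure, so both could erase torpor in whichever group stays colder.

We will verify on each plotted record that the percentile sits within clearly warm periods, which must make up more than about 20% of readings. We will also compare cutoffs between box types. Where a cutoff falls in the twenties or leaves extended cold periods unscored, durations will be presented as lower bounds.

Two or more successive readings under the cutoff will constitute a bout. Minutes will be totaled from final entry to next exit, or midnight to midnight without an exit, omitting days missing over an hour.

Because this rule is physiologically unvalidated, we will retest the box effect with a higher percentile, alternative margins, suspect bats removed, and daily minimum temperature as the response.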